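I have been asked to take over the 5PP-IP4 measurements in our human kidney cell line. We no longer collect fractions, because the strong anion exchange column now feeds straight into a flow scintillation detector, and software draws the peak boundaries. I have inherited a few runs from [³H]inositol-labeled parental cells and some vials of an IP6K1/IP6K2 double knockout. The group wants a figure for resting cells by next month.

The radioactivity at the 5PP-IP4 position appears to come from two things, the IP6K product and an unidentified compound that travels with it. A flow detector sees only tritium, so it cannot tell them apart any better than vials could. Accepting the software's area would overstate the product. Writing the peak off would be wrong too, since it can be mostly IP6K-dependent at rest.

So I need the knockout, and I need it to be complete. A single knockout would retain IP7. I will verify that our double has no detectable IP6K3, IP7 or IP8. After that, a small surviving peak need not mean surviving enzyme.

My biggest worry is the automatic integration. I(2,3,4,5,6)P5 or its mirror image, I(1,2,4,5,6)P5, comes off earlier and goes up when IP6Ks are lost. One wide window would let that gain cancel the loss I want to measure. I will keep the flow cell volume and counting interval small enough to resolve both, and set the boundaries from standards. Recombinant IP6K1 will give me 5PP-IP4 from labeled I(1,3,4,5,6)P5 with ATP regeneration, and I(2,3,4,5,6)P5 from labeled IP6 plus ADP. If the detector blurs them, I will go back to fine fractions.

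Both lines get about five days of parallel labeling in inositol-free medium with dialyzed serum, followed by cold 1 M perchloric acid. I must save the pellets to count their lipids. For each peak I will calculate R = (knockout area/knockout lipid counts)/(parental area/parental lipid counts), in three or more independent experiments. At the 5PP-IP4 position, 1 − R is my IP6K-dependent share. It will be too small if the unknown rises as its neighbor does.

As a cross-check, I will run polyacrylamide gels after an hour in 10 mM sodium fluoride. Probable 5PP-IP4, 5-IP7 and IP8 should build up only in parental cells. A slower 1-IP7 band in the knockout would just be PPIP5K at work.

Support for this pattern is limited to one line and one separation, so our drop could be smaller.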